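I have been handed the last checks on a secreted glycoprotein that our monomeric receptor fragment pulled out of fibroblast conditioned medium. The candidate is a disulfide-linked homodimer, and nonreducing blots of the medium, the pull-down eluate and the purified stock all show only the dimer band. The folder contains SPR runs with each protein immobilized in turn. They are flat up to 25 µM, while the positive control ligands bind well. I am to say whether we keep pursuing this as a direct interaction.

Before signing off, I want to know whether the chip presented the same form of the protein that the beads caught. With a noncovalent dimer, it might not have. A bait can collect loose subunits from a crude sample by their contact face, then find that face sealed in the purified dimer. If that were possible here, I would split the immobilized dimer with a short low-pH injection, look for the signal to fall by half, and try the bait again.

But these chains are joined by disulfides, and the eluate itself contains only the linked form. What came down on the beads was therefore the dimer, which is exactly what the SPR runs tested. There is no captured monomer to account for, and a glycine pulse would not break those bonds anyway.

The ordinary reading applies. The controls show that both surfaces worked, and both orientations were covered. I will report no detectable direct binding up to 25 µM and drop the candidate, noting that its recovery may have been indirect or nonspecific.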